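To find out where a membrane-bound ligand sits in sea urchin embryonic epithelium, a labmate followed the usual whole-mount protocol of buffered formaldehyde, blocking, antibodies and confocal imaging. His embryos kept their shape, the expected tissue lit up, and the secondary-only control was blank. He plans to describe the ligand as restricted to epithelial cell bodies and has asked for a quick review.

His images identify the expressing tissue, but they cannot support the word "restricted." Ectodermal cells send fine actin-containing projections, called cytonemes, as far as 15 µm into the blastocoel. These disappear in ordinary buffered formaldehyde, seawater formaldehyde and cold methanol, even when the embryo looks excellent. For Ephrin, that removes the structures bearing most of the signal. None of his checks would reveal such a loss.

He should repeat the staining after a 20-minute fixation in cytoskeleton-stabilizing PEM fixative. A standard recipe to try is 100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂ and 4% formaldehyde at pH 6.8, freshly mixed. He should take off nearly all the seawater, whose calcium uses up EGTA, add 20 or more volumes at room temperature, and afterward rinse gently in PBS.

Before committing antibody, he should verify with phalloidin that this recipe retains long basal projections. He can then image the epithelium in profile and look for threads containing both actin and ligand. Support for this approach is qualitative and limited to Ephrin in one species, so his ligand may still prove confined to cell bodies.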